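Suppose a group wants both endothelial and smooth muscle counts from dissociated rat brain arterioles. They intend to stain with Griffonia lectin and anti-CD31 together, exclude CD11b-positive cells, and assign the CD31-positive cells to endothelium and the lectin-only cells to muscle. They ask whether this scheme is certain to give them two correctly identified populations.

Each cell's signal comes from whatever its surface binds after preparation. Following Liberase TM and trypsin, in EDTA buffer, these vessels' smooth muscle binds the lectin, while their endothelium binds anti-CD31 but no lectin. Two populations should therefore appear. Labs get differing results, however, so separation must be checked in a pilot aliquot. Substantial overlap would mean lectin alone cannot identify muscle. Even clean separation shows only which markers are missing, making muscle probable. The group should count endothelium by CD31 and confirm the lectin-only cells with smooth muscle actin staining.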